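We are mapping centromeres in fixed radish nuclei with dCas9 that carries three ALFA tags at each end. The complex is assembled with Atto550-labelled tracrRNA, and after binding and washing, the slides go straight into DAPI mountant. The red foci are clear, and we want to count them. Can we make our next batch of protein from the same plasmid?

A hasty calculation would wrongly predict twice the brightness from doubling the tags. Start from where the light originates: signal is proportional to bound complexes multiplied by dyes per complex. When an anti-ALFA minibody and a fluorescent secondary antibody supply the dyes, the second factor grows almost proportionally from three to twelve tags, so six per end gives about double the signal of three per end. Here, however, the slides receive no antibody. All the dye is on the tracrRNA, so extra tags add none. Keep your plasmid and count the red foci as usual.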